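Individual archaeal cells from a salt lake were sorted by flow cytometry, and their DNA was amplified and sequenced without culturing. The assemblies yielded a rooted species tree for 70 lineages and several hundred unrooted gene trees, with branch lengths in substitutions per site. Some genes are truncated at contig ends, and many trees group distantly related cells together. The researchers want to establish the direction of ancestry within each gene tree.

Consider how two present-day gene copies, i and j, arise. They separate at an ancestor a, through speciation, duplication or transfer. Whichever event occurred, the same amount of time then passes along both lines. If substitutions accumulate at similar rates, the path lengths obey d(a,i) ≈ d(a,j).

Since d(i,j) = d(a,i) + d(a,j), it follows that

r(i,j) = 2d(a,i)/d(i,j) − 1 ≈ 0.

A misplaced root assigns some pairs an ancestor far from their halfway point. We therefore search all branches for the position minimizing

R = √(mean of r(i,j)² over all leaf pairs).

This is minimal ancestor deviation (MAD) rooting. Nothing in the argument requires a gene to stay in one lineage. It does require roughly clocklike change, and its accuracy when transfer itself alters rates remains untested.

Reconciliation draws on a different consequence of descent, namely that inherited genes repeat the species' branching order. It selects the root minimizing

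C = L + 2D + cT,

where L, D and T count losses, duplications and transfers. Each transfer erases part of that shared order, and errors from truncated genes erase more. With heavy transfer, the cheapest root moves toward the tips and approaches a random choice in accuracy.

One might expect frequent transfer to justify a small c. In practice, c = 5 roots better than the usual 3, even then. This value is empirical, and larger ones are unexplored. A plausible but unconfirmed reason is that inexpensive transfers let almost any root fit.

The procedure follows from these two sources of information.

1. Minimize R for every gene tree.
2. Reconcile that rooted tree with the species tree, and divide T by the leaf count.
3. If the result is at most about 0.05, minimize C with c = 5 and adopt that root. Allow about 0.1 only for nearly error-free trees, which fragmentary genes are unlikely to give. Both limits are rough.
4. Otherwise retain the MAD position, even if its C is slightly higher.
5. For broadly distributed families, compare the ratio of smaller to larger root clade with the species tree's ratio. Similarity offers indirect support, assuming few transfers span the deepest split.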